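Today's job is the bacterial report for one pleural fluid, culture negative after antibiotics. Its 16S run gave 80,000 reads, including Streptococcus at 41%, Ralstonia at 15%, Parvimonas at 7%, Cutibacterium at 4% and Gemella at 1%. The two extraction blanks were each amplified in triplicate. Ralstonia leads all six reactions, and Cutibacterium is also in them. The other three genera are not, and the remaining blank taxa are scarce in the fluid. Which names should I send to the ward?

I'm tempted to send all three genera that the blanks lack, since oral bacteria make sense here. But oral bacteria also contaminate reagents, and at about one molecule per PCR or fewer, which tube receives them is luck. Missing the blanks proves little.

Ralstonia gives me something firmer because it dominates every independent blank reaction. Without that agreement, and with a low load, I would need repeat PCRs to find reproducible taxa that the controls couldn't account for.

After removing clusters under 50 reads, I check the blanks' top five taxa against the fluid. Ralstonia is the highest there, so my upper line is 15% and my lower line is a fifth of that, or 3%.

Streptococcus clears the upper line, and I'll report it. Parvimonas lies between the lines and is in no blank, so I'll write "likely present". Cutibacterium is in that band too, but the blanks disqualify it. Gemella may be real, yet at 1% I can't distinguish it from background, so it stays off. The remaining taxa get the same treatment. One fifth is only a starting value, which I should check against our own replicate blanks.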